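How much does cold storage really guarantee? I have been reading about protein-coated beads used to measure antibodies. During weeks of refrigeration their signals can wander up or down, probably because the coatings are unstable, so the same serum gives different answers.

Eggs pose a related problem. Residues of the drug metronidazole fall substantially over weeks of refrigeration, and nobody knows how. Standards added on the day of analysis miss the loss. Both measurements end up partly reporting time in storage.

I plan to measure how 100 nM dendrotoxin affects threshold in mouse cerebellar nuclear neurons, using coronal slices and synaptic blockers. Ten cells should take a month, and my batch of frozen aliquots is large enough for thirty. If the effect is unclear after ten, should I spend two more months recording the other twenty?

Those extra cells would all receive an ageing preparation, and delay gives it more opportunity to change. My aliquots correspond to the beads and eggs, though only in pattern. If they fade, I could get a tighter estimate of a falsely small effect and dismiss Kv1 channels.

Properly frozen dendrotoxin may lose potency within weeks, although the evidence is slight and the cause unknown. I will therefore replace stock about every four weeks. Before accepting a null, I will check that the batch increases spontaneous inhibitory currents in Purkinje cells on my rig. Since threshold may drop just 1.5 to 4 mV, I will compare spikes only after restoring the control interspike voltage.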